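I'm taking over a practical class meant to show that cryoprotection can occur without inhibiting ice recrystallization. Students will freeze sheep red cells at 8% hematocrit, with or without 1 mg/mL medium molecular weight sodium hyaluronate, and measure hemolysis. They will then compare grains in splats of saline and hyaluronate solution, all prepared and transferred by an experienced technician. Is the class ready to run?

Beginners melting their ice wafers would be the obvious hazard, but the technician handles those. I'm less comfortable that the outcome is observed in one mixture and its explanation sought in a simpler one. Two things together can do what neither does separately, and examining just one hides that.

The students' splats contain no blood cells and should look alike, apparently proving the point. But with sheep red cells at this density, hyaluronate gives noticeably smaller grains, although cells alone make little difference. Nobody is sure why. I would be teaching the class to reject a mechanism that may be at work in their own tubes.

I'll change the aim to asking whether an additive that is inactive alone can inhibit with cells present. The technician will prepare saline, hyaluronate, washed cells, and hyaluronate plus cells, with both suspensions at 8%, annealing three independent sets for 20 minutes at −8 °C. Students will average the ten largest grains per field, and must compare the combination with cells alone, as well as polymer with saline, before writing anything about mechanism.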